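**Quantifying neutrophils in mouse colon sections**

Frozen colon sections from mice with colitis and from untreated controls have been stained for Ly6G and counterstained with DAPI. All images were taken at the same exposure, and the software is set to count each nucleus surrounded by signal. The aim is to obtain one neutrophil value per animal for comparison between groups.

Exclude the epithelium before counting anything. Absorptive cells of the distal mouse colon express Ly6G strongly even in health, whereas proximal epithelium has little or none. Colonocytes could therefore make up most of your positives. Isotype controls and higher thresholds cannot correct for real expression, and subtracting control counts fails because colitis can expand or destroy these cells.

1. Stain spare sections for EpCAM, neutrophil elastase and DAPI, sampling at a fixed distance from the anus.
2. Classify EpCAM-positive cells first, then count elastase-positive cells among the rest. Confirm ring-shaped or lobed nuclei in a subset.
3. Score neutrophils within the epithelium and crypt abscesses by eye.
4. Divide each animal's total by the length of muscularis mucosae examined, since oedema inflates area.

If restaining is impossible, confine automated counts to the lamina propria and submucosa.

Healthy distal tissue should score near zero, and unbroken rows of counted cells suggest misclassified colonocytes. This procedure has not been benchmarked, so try it first on healthy proximal, healthy distal and inflamed tissue.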